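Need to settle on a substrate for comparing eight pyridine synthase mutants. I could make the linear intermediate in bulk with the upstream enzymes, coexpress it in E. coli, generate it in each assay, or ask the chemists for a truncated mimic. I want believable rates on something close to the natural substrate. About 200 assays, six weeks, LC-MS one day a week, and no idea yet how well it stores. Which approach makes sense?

Make the linear intermediate in bulk with the upstream enzymes and purify it by HPLC. All eight mutants then see the same, nearly natural substrate at a known concentration. Generating it in each assay mixes upstream kinetics into your rates, while coexpression often gives mixtures and could consume your six weeks.

Two hundred 50 µL assays at 10 µM need 100 nmol, or 0.5 mg of a 5 kDa peptide. Aim for three times that, and more for saturation curves.

Spend week one on a pilot batch, confirming its mass and complete conversion by wild type to the natural product. With no synthase to capture the intermediate, the dehydratase may also convert a normally spared serine, giving a substrate 18 Da too light that can still cyclize. If so, stop dehydration earlier, purify the species with the native mass and check its dehydration sites by MS/MS.

Test storage at −80 °C, both dry and in DMSO, and recheck on the next LC-MS day before scaling up. Use single-use, low-binding tubes. Dehydroalanines react with DTT, mercaptoethanol and TCEP, so keep those out, including from enzyme stocks, and avoid high pH.

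Measure initial rates below about 15% conversion, with wild type in every session. Quench with an internal standard and freeze samples for your instrument day. Four time points per assay at five minutes each is nearly 70 hours, so establish linearity first, then use single time points or HPLC with UV detection.

If storage is poor, make fresh batches weekly. Ask the chemists about lead time now, but use the mimic only if supply fails, since truncation could change the mutants' ranking.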